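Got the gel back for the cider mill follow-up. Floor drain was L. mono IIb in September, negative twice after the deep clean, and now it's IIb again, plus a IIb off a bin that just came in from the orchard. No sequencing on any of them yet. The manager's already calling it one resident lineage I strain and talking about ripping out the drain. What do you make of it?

The drain needs action now, but these results don't establish a resident strain, and I'd sequence before ripping it out. IIb is a broad serogroup containing many unrelated strains. It usually means lineage I, but lineage III also occurs in fruit facilities and sometimes carries the same marker, so record "IIb, lineage unconfirmed" for now.

Persistence is plausible, since cleaning can suppress a harborage enough to give two negatives. So is reintroduction, given the positive incoming bin. The drain could also be collecting runoff from a niche elsewhere.

1. Swab again before cleaning. Cover the drain throat, trap and floor joint, nearby cracks, equipment draining there and forklift wheels, ideally three or four hours into production. Sample several bins before they enter the mill.

2. Clean and sanitize without high-pressure spray, which spreads Listeria, and keep orchard bins out of the pressing area. Check food contact surfaces, especially after pasteurization or UV, and agree on product holds beforehand.

3. Send both drain isolates and the bin isolate for whole-genome sequencing, usually a few hundred dollars in total. Freeze several colonies per positive, since samples can carry multiple strains. If September's isolate wasn't saved, use the current one as your baseline. If a sequence type falls outside known clonal complexes, get its lineage from a tree with references from all four lineages.

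4. Compare them by cgMLST, treating about seven alleles or fewer as a match. Matching drain isolates with an unrelated bin isolate favor persistence in or upstream of the drain. A new drain isolate matching only the bin favors introduction. If all three match, either the orchard keeps supplying it or reused bins are carrying a mill strain out and back. Three different strains suggest repeated introductions.

5. Keep swabbing weekly for six to eight weeks, both after sanitation and during production. Positives before any fruit or bins arrive point toward harborage.

I'd tell the manager that replacement makes sense if the drain is cracked or can't be cleaned, or if the same strain keeps returning while upstream sites and bins test negative. If it's arriving on bins, a new drain will soon be positive too.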